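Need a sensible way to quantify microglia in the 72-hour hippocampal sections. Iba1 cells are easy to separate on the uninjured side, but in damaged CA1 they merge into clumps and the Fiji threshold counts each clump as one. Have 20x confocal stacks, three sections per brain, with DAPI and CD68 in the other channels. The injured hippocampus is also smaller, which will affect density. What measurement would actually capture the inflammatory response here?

I'd use the percentage of CA1 area that is Iba1 positive as the main measure, with CD68 alongside it. Area fraction doesn't require separating cells and captures both increased number and enlargement, though it can't distinguish them.

- Outline CA1 on DAPI at matched levels, blinded, using anatomical landmarks so the clumps don't dictate the boundary.
- Project the same depth from each stack, subtract background and apply one threshold per channel, checked on both healthy and damaged tissue. This needs identical acquisition settings.
- Measure CD68 within the Iba1 mask, as a percentage of Iba1 area, to indicate phagolysosomal activity.
- Report CA1 area and absolute positive area too, because shrinkage alone can raise the fraction. Tile the region if your fields don't cover it.
- Average the three sections to one value per side per animal. Compare with shams if available, since the opposite side can also react.

If you need cell numbers, count DAPI nuclei enclosed by Iba1 while stepping through the stack in systematically placed boxes, excluding pyknotic fragments that may be engulfed neurons. Skip watershed and skeleton analysis in the clumps, where they're unreliable. Describe the cells as microglia/macrophages, since both markers also label infiltrating cells.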